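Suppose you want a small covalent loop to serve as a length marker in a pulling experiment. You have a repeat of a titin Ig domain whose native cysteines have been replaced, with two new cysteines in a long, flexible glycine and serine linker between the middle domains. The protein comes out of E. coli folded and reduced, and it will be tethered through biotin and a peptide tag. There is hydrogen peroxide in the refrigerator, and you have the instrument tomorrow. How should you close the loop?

Use the peroxide by itself. Remove any reductant, keep the protein dilute so that cysteines pair within a molecule, and add a modest excess of peroxide near neutral pH. Follow the loss of free thiols, and desalt once they are gone. Then look for the loss of 2 Da by intact mass, and run a nonreducing gel to check for dimers.

When would I tell you otherwise? If the pair were packed inside a folded Ig domain, it could remain largely reduced after days in 0.3% peroxide, probably because the fold keeps the oxidant out. That is when you include 1 mM CuCl₂ overnight and warm the sample if necessary.

But look at where we put these cysteines. A flexible linker is bathed in solvent, so the peroxide has nothing to get past, and copper would add a needless risk of side-chain damage. Do not finish with TCEP, either. You have no attachment thiols to recover, and it would open the loop you have just made.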